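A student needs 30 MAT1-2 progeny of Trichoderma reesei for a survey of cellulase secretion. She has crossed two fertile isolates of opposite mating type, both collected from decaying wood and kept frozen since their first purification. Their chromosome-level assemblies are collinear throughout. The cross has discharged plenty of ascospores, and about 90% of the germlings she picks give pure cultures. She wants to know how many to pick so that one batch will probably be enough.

Meiosis distributes the two alleles of a mating-type locus equally, but we count only the spores that germinate and survive purification. If MAT1-2 spores survive with probability a and MAT1-1 spores with probability b, the recovered MAT1-2 fraction is p = a/(a + b).

First, decide whether a and b are likely to differ. They can when a parent is a mutagenized production strain, since translocations or harmful mutations may remove spores carrying one allele. Random picking cannot repair that loss. One would then measure p in 50–100 unselected progeny of the actual cross, because the share among the best producers would not give the overall frequency.

Here both parents are untreated wild isolates with matching chromosomes. That cause is absent, so she can take a = b and use the usual p = 0.5 without a pilot.

Second, describe the count. Among n independently picked isolates, the number of MAT1-2 strains is binomial, with mean np and standard deviation √(np(1−p)). An average yield of 30 takes 30/0.5 = 60 isolates, but that batch would fall short nearly half the time.

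Third, add a margin. Under the normal approximation, the count exceeds its mean minus 1.645 standard deviations about 95% of the time. Allowing half a unit because counts are whole numbers gives np − 1.645√(np(1−p)) ≥ 29.5. At n = 73, the left side is just under 29.5. At n = 74, it is 29.9, so she needs 74 isolates.

Fourth, allow for handling losses. Dividing 74 by 0.9 and rounding up gives 83 germlings.

Finally, she should spread about 30 ascospores per water-agar plate, incubate at 30°C for at least 48 hours, and pick every germling on each plate used, so that fast growers are not favored. She then types them against fertile testers of both mating types and compares the fraction and its binomial interval with 0.5, as a routine check.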